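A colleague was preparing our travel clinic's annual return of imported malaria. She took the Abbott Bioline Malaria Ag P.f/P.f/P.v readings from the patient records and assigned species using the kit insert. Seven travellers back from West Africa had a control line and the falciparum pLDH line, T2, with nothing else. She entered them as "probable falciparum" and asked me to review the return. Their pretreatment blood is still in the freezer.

Those seven entries should read "malaria positive, species unresolved". Even "probable" claims too much, because a lone T2 also seems to be what P. malariae and P. ovale usually give on this kit. Keep the travellers in the malaria total, remove them from the falciparum count, and send the frozen blood for PCR covering all four species. Anyone with ovale needs calling back to consider relapse prevention. Reports of this cross-reaction vary between laboratories, so compare the PCR answers with the recorded lines to see whether it holds for our kits.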